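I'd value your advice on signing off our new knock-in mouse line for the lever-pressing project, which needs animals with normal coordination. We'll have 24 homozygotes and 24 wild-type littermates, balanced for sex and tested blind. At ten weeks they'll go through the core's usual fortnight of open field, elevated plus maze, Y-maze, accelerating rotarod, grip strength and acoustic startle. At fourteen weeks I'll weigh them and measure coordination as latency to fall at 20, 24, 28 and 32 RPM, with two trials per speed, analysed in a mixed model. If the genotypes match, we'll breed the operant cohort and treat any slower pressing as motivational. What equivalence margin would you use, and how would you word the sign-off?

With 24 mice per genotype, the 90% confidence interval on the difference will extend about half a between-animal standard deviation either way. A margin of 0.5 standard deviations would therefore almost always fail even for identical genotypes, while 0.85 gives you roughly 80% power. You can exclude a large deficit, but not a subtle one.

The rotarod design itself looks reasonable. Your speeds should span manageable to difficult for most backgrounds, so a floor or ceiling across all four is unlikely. The animals' history matters too. What will they already have learned by the time you measure them? The ten-week battery includes a rotarod, and latency reflects acquired skill as well as coordination. Giving both genotypes the same practice is no protection, because the poorer group may gain more and catch up. A deficit could then reappear on an unfamiliar lever. The accelerating results may help, but that protocol need not expose the same weakness as sustained high speeds.

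I would move the accelerating rotarod to after the fourteen-week test, so that the deciding measurement uses mice new to the rod. Prespecify ±0.85 standard deviations, provided you can tolerate missing a smaller deficit, and require the 90% interval to fall inside it. If it does, write: "In rotarod-naive mice aged fourteen weeks, latencies at 20 to 32 RPM were equivalent within the prespecified margin. The line is approved for operant breeding. Subtle or forelimb-specific deficits are not excluded, so slower pressing alone will not establish reduced motivation."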